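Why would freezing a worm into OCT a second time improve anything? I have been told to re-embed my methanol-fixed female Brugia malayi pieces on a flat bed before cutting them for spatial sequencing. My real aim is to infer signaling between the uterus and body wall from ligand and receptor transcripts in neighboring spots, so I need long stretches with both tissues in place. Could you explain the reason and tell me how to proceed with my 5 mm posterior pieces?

The likely reason is orientation. A blade cuts a plane, and a long, thin worm leaves that plane if it is even slightly tilted. Aligning the original block face does nothing to ensure that the worm lies parallel. The alternative is that fresh OCT and refreezing support the tissue better, and the procedure works either way.

Re-embedding does make intact longitudinal sections easier to get from these worms, a finding from practice at the cryostat rather than from tallied sections. That matters for you because uterus and body wall can only be scored as neighbors where both survive in position. The RNA integrity number stays about the same. Spatial profiles also look similar, on the evidence of very few animals.

For the transfer, I would first try this untested sequence: shave an OCT bed flat, keep the head angle and chuck rotation fixed, trim the piece's old OCT, then lay it down and cover it. Re-embed every piece, cut at 8 µm, and run your signaling analysis on the intact full-length sections.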